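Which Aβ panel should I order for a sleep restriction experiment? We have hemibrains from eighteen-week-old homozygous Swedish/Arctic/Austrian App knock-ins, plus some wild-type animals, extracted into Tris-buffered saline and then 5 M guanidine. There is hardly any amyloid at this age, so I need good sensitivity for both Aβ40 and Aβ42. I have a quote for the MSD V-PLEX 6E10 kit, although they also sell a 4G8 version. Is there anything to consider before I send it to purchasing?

Most people would pick 6E10 because Arctic falls inside the 4G8 epitope, but an epitope map cannot rank two complete assays. The mutant peptide may still bind well enough, and the detection limit also depends on blank signal, how exposed each site is and which Aβ forms your extracts contain.

For brains like yours, I would actually bet on 4G8 being more sensitive. It also picks up the mouse Aβ in your wild types. The evidence for its advantage is only one lab's account, so ask for a plate of each if you can.

Make a pool of each fraction and load the same dilution series on both plates, beginning with neat saline extract and a twentyfold dilution of guanidine extract. Standards for the latter need 250 mM guanidine, adjusted as you dilute further. Checking each peptide separately, buy whichever kit quantifies furthest down the series with sound linearity and spike recovery.

Winning does not guarantee accurate amounts. Include Aβ42/Aβ40 and fold changes among knock-ins, and use Arctic and mouse peptide standards before comparing concentrations across genotypes.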